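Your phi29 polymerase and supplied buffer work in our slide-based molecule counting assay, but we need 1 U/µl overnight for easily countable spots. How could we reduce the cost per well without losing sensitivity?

Reducing the volume per well is usually the safest saving, because it keeps the enzyme concentration that already works. Smaller gasket wells or a shallow sealed chamber can often halve it, provided you prevent evaporation overnight.

Needing 1 U/µl overnight also suggests that something else is limiting, since many slide assays give countable spots in one to two hours. I would try these changes:

- If your slides are streptavidin-coated, include 15% PEG 4000 during amplification. Products otherwise tend to spread into faint, irregular shapes. PEG keeps them bright and round, so 0.2 U/µl for two hours at 37 °C may be enough. Other surfaces may not benefit, so compare 0, 10, 15 and 20% first.
- Add about 0.2 mg/ml BSA and 0.05% Tween 20, if absent, to reduce enzyme loss to surfaces.
- Use fresh buffer or add 1 to 4 mM fresh DTT, since phi29 loses activity as DTT oxidises.
- For long runs, incubate at 30 °C, where the enzyme lasts longer than at 37 °C, with 0.25 to 0.5 mM each dNTP.
- Protect a synthetic primer with two or three 3′ phosphorothioate bonds to limit exonuclease damage.

Compare current and revised conditions at 1, 0.5, 0.25 and 0.1 U/µl in duplicate, using the same circle input. Choose the lowest concentration that preserves counts, then confirm it with a blank and a sample near your detection limit.

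If spots remain but become faint, a brighter dye or a second detection probe site may cost less than extra enzyme. If you still need 1 U/µl, ask for bulk pricing on a concentrated stock, which also reduces glycerol carryover.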